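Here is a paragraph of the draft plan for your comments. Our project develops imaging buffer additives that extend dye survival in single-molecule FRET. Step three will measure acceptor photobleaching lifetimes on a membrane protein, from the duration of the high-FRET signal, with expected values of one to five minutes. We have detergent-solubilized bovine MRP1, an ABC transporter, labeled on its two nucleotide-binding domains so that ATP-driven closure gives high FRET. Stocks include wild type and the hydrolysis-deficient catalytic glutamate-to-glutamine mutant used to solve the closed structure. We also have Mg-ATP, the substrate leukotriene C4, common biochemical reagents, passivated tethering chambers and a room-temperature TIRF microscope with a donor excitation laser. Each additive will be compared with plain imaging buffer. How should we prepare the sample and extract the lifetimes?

Your measurement equates the end of high FRET with acceptor bleaching, so the protein must stay closed for considerably longer than five minutes. The obvious choice is the glutamate-to-glutamine mutant with Mg-ATP and leukotriene C4, but does it meet that requirement?

A closed structure shows that the state is well populated, without showing how long each visit lasts. A protein that closes for thirty seconds and opens for two would give an excellent structure and a poor bleaching clock. Such mutants generally retain slow hydrolysis, and the domains can also separate without it. I don't know this mutant's dwell time under your conditions, but reopening within minutes is a serious risk. With thirty-second closures, improving dye survival from one minute to five would move the observed duration only from twenty seconds to twenty-seven.

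More ATP would speed reclosure without preventing opening, and cycling wild type has the same problem. Direct acceptor excitation would show whether the dye survived, but you list only a donor laser. Residual FRET might identify the open state, although every opening would also reduce the acceptor's excitation and alter its bleaching rate.

A chemical trap looks better. From general knowledge of ABC transporters, vanadate holds ADP in the catalytic site after hydrolysis, often for tens of minutes or longer. Forming that complex requires turnover, which favors wild type.

I would therefore incubate wild type with Mg-ATP, leukotriene C4 and about 1 mM freshly boiled orthovanadate, tether it, and keep all three present during imaging. Select single molecules starting in high FRET and time them until the acceptor falls irreversibly to background as the donor rises. Fit survival curves, censoring donor loss, visible opening and the movie's end.

I am fairly confident in this trap, but verify it by inserting a ten-minute dark interval, in plain buffer and with each promising additive. Bleaching pauses in darkness while reopening continues, so do this with free ATP washed out to prevent reclosure. If high FRET survives the gap, report your durations as photobleaching lifetimes.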